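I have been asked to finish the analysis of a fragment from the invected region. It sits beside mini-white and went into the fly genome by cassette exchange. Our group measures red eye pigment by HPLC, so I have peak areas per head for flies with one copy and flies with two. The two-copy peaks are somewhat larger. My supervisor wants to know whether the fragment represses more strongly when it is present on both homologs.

What would the second copy do without the fragment? I can't assume it would double the peak. Depending on the site, mini-white alone can give several times more pigment than doubling predicts, so a modest rise could hide strong pairing-sensitive silencing (PSS). HPLC still measures pigment and inherits the same problem. The size of this excess is only thinly documented, so I need my own baseline.

1. I'll put the otherwise identical empty cassette into the same site, in the same orientation.
2. I'll collect heterozygotes and homozygotes of both lines, matched for age and sex, and make replicate extracts of 30 to 50 heads each.
3. For each zygosity, I'll divide control pigment by test pigment. This repression index is above 1 for repression and below 1 for activation.
4. I'll calculate PSS score = (test heterozygote / test homozygote) / (control heterozygote / control homozygote), propagating uncertainty from all four measurements. A score clearly above 1 indicates PSS, while one near 1 indicates little or none.
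5. I'll report the four pigment values and both indices, since either zygosity can move the score. Peaks near background will make it imprecise.
6. To test Polycomb dependence, I'll cross both lines into a Polycomb mutant background, where only the test line should darken. I need transgene homozygotes here, because heterozygotes may not respond.
7. Before generalizing, I'll repeat this at several sites, each with its own empty cassette. One negative site would not rule the fragment out. Any mutated versions belong at two or more sites with strong PSS, and I'll trust the effects that recur.

Until the control exists, I can report peak areas, but PSS stays undetermined. Random insertions can't be scored this way because they lack a control at the same position. Even the finished score will describe the adult eye reporter without establishing what happens at invected itself.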